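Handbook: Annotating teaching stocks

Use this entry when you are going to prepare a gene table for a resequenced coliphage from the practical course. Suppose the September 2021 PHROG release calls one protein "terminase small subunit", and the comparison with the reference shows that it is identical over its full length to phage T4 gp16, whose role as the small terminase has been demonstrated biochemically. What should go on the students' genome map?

Hastily marking this protein "uncertain" would throw away an established function. Copied names deserve scrutiny when, for example, a normally single role appears twice and one copy's structure and neighbors suggest something else. This protein is identical to an experimentally confirmed small terminase.

1. Accept the PHROG name, because the experiments on gp16 apply to the same sequence.
2. Note the identity and database release, so students can trace the assignment.
3. Print "terminase small subunit" on the map with no additional searches, since the function is already known.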